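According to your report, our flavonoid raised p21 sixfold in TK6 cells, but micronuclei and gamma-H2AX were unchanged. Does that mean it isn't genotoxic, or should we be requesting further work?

It's reassuring, but those results alone don't establish that it isn't genotoxic. My best reading is cell cycle arrest or stress without chromosome damage, since p21 also rises for reasons unrelated to DNA. The catch is that arrested cells can't form micronuclei, although unchanged gamma-H2AX makes hidden DNA breakage less likely.

I'd request the following, starting with the existing data:

- Check population doublings at the concentrations that raised p21. If treated cells divided adequately and testing reached about 55% cytotoxicity, the solubility limit or the maximum required concentration, the negative is credible for that exposure time.
- If division was strongly suppressed, repeat with closer spacing, washout and roughly 24 hours of extra recovery. Include gamma-H2AX at about 4 hours if it was only measured late.
- Confirm that the study covered short treatments with and without S9, plus a long treatment without it, and fill any gaps.
- If cycling slowed and exposure stopped at about 24 hours, add a 48-hour treatment without S9, then washout and about 23 hours in cytochalasin B. Slowed cells may need longer to divide with the compound present, which recovery doesn't provide. This is a precaution, unproven for flavonoids.
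- Commission an Ames test if you have none. These endpoints don't measure gene mutation, and some flavonoids, including quercetin, are Ames positive.

If you need to explain the p21 rise, add a cell cycle profile, p53 measurement and a catalase control, because many flavonoids generate hydrogen peroxide in medium.

With valid negatives in all micronucleus arms and a negative Ames, I'd conclude that it isn't genotoxic in vitro under the conditions tested, and wouldn't pursue p21 further.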